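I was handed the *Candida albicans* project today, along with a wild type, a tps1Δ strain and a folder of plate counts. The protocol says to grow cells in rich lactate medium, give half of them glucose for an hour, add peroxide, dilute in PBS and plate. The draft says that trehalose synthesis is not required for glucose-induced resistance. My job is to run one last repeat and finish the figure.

These counts come from cells that survived both peroxide and dilution. PBS can kill tps1Δ, apparently osmotically, and dividing by untreated counts won't cancel losses that differ between treatments.

I'll first compare every group's recovery after 20 minutes in PBS or 1 M sorbitol against growth medium. If sorbitol holds up, I'll use it throughout, with matched prototrophs and less peroxide for the mutant. I expect its glucose protection to vanish, though changing three things won't tell me which mattered. Meanwhile, I'm taking "not required" out of the draft.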